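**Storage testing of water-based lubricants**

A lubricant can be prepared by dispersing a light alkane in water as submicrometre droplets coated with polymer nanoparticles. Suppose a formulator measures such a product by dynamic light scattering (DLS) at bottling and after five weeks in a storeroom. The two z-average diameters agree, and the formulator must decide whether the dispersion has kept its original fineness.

Agreement between these averages cannot settle the matter, because particle-coated droplets can coarsen with little movement in the z-average. The appropriate test is analytical centrifugation, which separates sizes before detection. Measure replicates at bottling and weekly thereafter, then plot their volume-weighted cumulative distributions together. An increase in width beyond replicate variation is often the clearest sign of ageing, although the mean and any coarse population should also be reported. Rising DLS polydispersity corroborates broadening. This behaviour is documented in few systems, so each product needs its own check.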